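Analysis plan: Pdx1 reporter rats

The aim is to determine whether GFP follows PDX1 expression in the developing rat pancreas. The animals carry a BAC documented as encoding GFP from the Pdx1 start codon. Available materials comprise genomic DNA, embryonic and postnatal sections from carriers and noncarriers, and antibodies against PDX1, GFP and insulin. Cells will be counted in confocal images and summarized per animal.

Antibody qualification. PDX1/GFP overlap will not be the default endpoint, because an undocumented PDX1 fragment on GFP could produce near-complete agreement even with ectopic expression. We will first inspect single planes from both genotypes at standard and raised gain for cytoplasmic PDX1 staining that mirrors GFP. We will sequence the junction between the 5′ untranslated region and GFP and align its translation with the immunogen. Any fusion will be expressed in PDX1-negative cells and stained, with plain GFP and anti-GFP omission as controls.

Decision rule. Direct overlap will be accepted if the reporter lacks the antibody's epitopes and staining matches noncarriers. If the antibody binds the reporter, insulin will become the reference.

Alternative endpoints. X will denote PDX1 in noncarriers and GFP in age-matched carriers. Composition will equal N(X+ and insulin+)/N(X+), and coverage will equal N(X+ and insulin+)/N(insulin+). We will compare both before and after PDX1 becomes largely restricted to beta cells. Matching trajectories will be reported as population agreement, without claiming identity in individual cells.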